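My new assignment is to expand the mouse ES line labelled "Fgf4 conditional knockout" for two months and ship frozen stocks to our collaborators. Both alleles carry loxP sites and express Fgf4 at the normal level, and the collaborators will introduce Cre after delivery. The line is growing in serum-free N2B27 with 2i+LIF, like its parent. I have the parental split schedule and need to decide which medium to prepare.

I will use ordinary serum-free 2i+LIF and start with the parental schedule. The label made me pause, because cells that lack Fgf4 can proliferate very poorly in this medium over the long term, despite the MEK inhibitor. Such cells are best maintained with 10% fetal bovine serum, which is removed a day or more before use.

Mine will not meet Cre until after shipment, so they will make FGF4 for the whole expansion. There is no reason to add serum. I will count at each split as usual, then freeze and ship.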